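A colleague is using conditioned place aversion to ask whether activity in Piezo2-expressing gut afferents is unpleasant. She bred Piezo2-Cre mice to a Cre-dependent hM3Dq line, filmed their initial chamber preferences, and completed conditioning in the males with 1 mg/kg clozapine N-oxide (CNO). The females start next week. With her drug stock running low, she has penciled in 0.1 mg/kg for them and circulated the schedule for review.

Cancel the female sessions. Even that dose can cause prolonged respiratory distress in this cross, which would harm the animals and confound aversion. Further dilution and intrathecal dosing offer no proven window.

Start again with Cre-only mice, injecting retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall so that gut afferents carry the receptor. After two months, condition with 2 mg/kg intraperitoneal CNO while monitoring breathing, then verify ganglion labeling. Include identically prepared males as positive controls, since females may not become hypersensitive. Pilot the aversion readout, because the limited evidence concerns colonic pressure.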